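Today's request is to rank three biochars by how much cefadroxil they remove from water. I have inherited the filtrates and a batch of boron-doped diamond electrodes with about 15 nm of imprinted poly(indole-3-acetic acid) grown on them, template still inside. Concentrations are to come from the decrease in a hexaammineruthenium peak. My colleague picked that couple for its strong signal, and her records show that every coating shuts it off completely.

If the sensor misses binding, every filtrate will look drug-free and all three biochars will seem perfect. That could happen here. Extraction thins and loosens the polymer, and hexaammineruthenium may then exchange electrons easily regardless of what is bound. Complete blocking today offers no assurance.

I would rather have ferricyanide's weaker signal, because the emptied, negatively charged layer should still control it. That expectation comes from a different template, so I'll try both couples.

After 30 minutes in stirred 0.1 M NaOH, I want the peak, I₀, only partly restored toward bare diamond. Ferricyanide will be 10 mM in phosphate at pH 7.4. I'll get I after half an hour in stirred, probe-free standard, bracketed by matching rinses. The deciding quantity is S = (I₀ − I)/I₀, together with its lead over non-imprinted coatings.

With that settled, I'll calibrate both coatings against log concentration, using fresh replicate films, and check blanks and spikes in each filtrate. Then I can rank removal as 1 − C/C₀, where C₀ is the starting concentration and C is what remains.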